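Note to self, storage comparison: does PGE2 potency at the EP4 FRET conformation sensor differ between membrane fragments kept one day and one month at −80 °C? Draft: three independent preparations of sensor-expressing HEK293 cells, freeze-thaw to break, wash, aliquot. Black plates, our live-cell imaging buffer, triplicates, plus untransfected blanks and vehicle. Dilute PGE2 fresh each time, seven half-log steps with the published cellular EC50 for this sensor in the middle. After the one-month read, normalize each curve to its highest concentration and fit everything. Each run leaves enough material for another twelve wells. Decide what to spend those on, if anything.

Freeze-thaw breaks the cells, but it also abolishes their membrane potential and ion gradients. Washing removes cytosol, including GTP, so any G protein remaining with EP4 may hold it in a higher-affinity state. The imaging buffer then bathes the receptor's inner face in extracellular salts. Why should the cellular EC50 survive all that? It might, but it could also move substantially, and I can't confidently predict the net direction.

How much movement can the series tolerate? Seven half-log steps reach about thirtyfold either side of the centre. With a Hill slope of one, that covers roughly 3% to 97% of the response. If the fragments are tenfold less sensitive, the highest concentration gives only 76%. If they are tenfold more sensitive, the lowest already gives 24%.

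Vehicle anchors the baseline, but nothing independently anchors the maximum. Normalizing to the highest concentration would make every curve end at 100%, saturated or not, and a poorly defined plateau makes lost amplitude hard to separate from changed potency. By the time I fit everything, these preparations will have no one-day material left.

What else could claim the wells? Membranes scatter light and plates contribute background, but untransfected blanks cover that. PGE2 deteriorates in solution, but the dilutions are fresh. Thawing can damage the sensor, but aliquoting gives both ages the same number of cycles. Further replicates would do little to locate a missing plateau. The PGE2 solvent can perturb membranes and fluorescence, which matters if I go higher, so it needs to be equal across wells.

I'll spend the twelve wells on four more concentrations in triplicate, half a log and one log beyond each end, with matched solvent at both storage times. I'll also fit the one-day curves that same day, before normalizing. If both plateaus are defined, the layout stands for the one-month read. If either is missing, I'll recentre the series and restart with fresh preparations then, without losing a month first.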